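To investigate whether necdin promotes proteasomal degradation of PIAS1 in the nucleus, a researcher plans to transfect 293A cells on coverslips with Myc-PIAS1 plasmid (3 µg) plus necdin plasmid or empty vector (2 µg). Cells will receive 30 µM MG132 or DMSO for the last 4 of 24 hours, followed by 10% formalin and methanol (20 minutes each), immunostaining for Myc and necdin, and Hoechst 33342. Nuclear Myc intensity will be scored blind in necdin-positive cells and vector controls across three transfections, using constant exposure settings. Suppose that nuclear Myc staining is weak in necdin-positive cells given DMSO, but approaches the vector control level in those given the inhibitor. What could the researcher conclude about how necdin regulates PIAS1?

If this result misled you despite good controls, the likeliest weak step would be equating a brighter nucleus with protein saved from destruction. MG132 can shift proteins into nuclear foci, nucleoli or perinuclear aggregates. Your vector cells given MG132 would reveal a general shift, though not one that requires necdin. To explain nearly complete recovery, however, necdin would have to hold most of the PIAS1 intact elsewhere, and MG132 would have to return it. PIAS1 is normally mostly nuclear, and fixing before methanol should retain a displaced pool, so you would see cytoplasmic Myc in the DMSO cells. Likewise, wholesale relocation of necdin would show in its own channel. Without those signs, redistribution is an unlikely explanation.

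Another possibility is that necdin reduces expression from the PIAS1 plasmid, while MG132 independently raises the protein level. But slower synthesis with unchanged turnover should leave a similar proportional gap between necdin and vector cells under both treatments. Closing most of that gap in four hours fits faster turnover much better, provided that you compare with vector cells also given MG132 and the signal isn't saturated.

Finally, the images show where PIAS1 accumulates, which need not be where it is destroyed. Protein spared in the cytoplasm could enter the nucleus within four hours. Nuclear degradation is the simplest explanation for a mainly nuclear protein, so this limits the wording more than the basic inference.

You could reasonably conclude that necdin lowers nuclear Myc-PIAS1 in a proteasome-dependent manner, most likely by promoting its degradation, in these overexpressing cells. Check in the existing images that Myc is lost from the whole cell. The result is consistent with degradation in the nucleus, but it doesn't establish that site, direct binding or ubiquitination. A cycloheximide chase with and without an export block would help if you want to make the claim about location.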